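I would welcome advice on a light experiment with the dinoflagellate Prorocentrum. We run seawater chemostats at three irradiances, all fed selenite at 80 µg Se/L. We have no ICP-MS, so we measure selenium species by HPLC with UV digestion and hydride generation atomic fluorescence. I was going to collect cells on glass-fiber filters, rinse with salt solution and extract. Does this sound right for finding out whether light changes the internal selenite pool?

Change the harvest first. Your detector, like any other, sees selenite from the cell surface and the interior as one peak. Salt solution can leave the surface portion in place, so an apparent light effect could just reflect different amounts of binding. Glass fiber can add severalfold more carryover, even with good washing.

Spin the cells down at 4 °C. Make up 0.6 M NaCl with 2.4 mM NaHCO₃ and, most importantly, 25 mM sodium phosphate, at pH 7.5. Phosphate takes off additional selenite with little loss of organic forms. Resuspend in this ice-cold solution, centrifuge for 10 minutes at 3,800 × g, and discard the liquid. Do that three times, then flash-freeze.

Support for this recipe is limited to a few stationary-phase algae, so validate it on pooled chemostat culture. Extract aliquots after each wash, alongside phosphate-free counterparts, and express the peaks per cell. Do not rely on clean rinses. If extract selenite is still dropping, try a fourth wash. If organic peaks drop too, adjust salinity or spin force. Describe the residue as putative, wash-resistant selenite.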